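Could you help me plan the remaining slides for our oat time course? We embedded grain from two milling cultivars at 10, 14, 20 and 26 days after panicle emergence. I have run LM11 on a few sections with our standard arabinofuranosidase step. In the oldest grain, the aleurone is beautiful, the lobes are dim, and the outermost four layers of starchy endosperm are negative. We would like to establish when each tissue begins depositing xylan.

Add an alkali series before assigning any dates. Those negative layers probably hold xylan that LM11 cannot bind. The likely obstacle is acetylation, which your enzyme leaves untouched, so your timeline could reflect changing access.

1. Give all sections 30 minutes in 2 M urea, followed by thorough PBS washes.
2. Pilot NaOH at room temperature, beginning around 0.1 M for 30–60 minutes. Keep the gentlest treatment that gives plateau labeling without damaging or lifting sections.
3. For every age and cultivar, run neighboring sections with NaOH, arabinofuranosidase or buffer.
4. Rinse to neutrality and block with 1% BSA in PBS for 30 minutes. Leave LM11 on for at least one hour at room temperature, then overnight at 4 °C.
5. On unmasked sections, confirm that xylanase digestion and antibody preincubation with wheat arabinoxylan each eliminate labeling.

Score first detection from the alkali series. Expect the blank layers at 26 days to label strongly, although very young walls may stay negative. This expectation rests on qualitative imaging, so check each region in both cultivars at fixed exposure.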